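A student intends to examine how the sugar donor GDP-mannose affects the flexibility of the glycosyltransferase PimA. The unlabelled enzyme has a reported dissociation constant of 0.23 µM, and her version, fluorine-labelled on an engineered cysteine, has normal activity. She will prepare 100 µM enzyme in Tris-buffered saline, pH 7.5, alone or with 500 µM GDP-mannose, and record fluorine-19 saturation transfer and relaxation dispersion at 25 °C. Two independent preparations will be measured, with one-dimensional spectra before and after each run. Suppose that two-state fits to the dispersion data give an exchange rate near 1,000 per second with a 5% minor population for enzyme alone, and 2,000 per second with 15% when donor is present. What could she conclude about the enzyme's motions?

Let's first ask whether the extra exchange could simply be donor coming on and off. With 100 µM enzyme and 500 µM donor, we have about 400 µM free, so a dissociation constant of 0.23 µM leaves roughly 0.06% of the enzyme empty. For empty enzyme to be our 15% state, the constant would need to be about 70 µM, some 300-fold weaker. That is unlikely for a labelled enzyme with normal activity.

Could the donor disappear during the run? Slow hydrolysis is possible at this enzyme concentration, but we would have to lose most of it to lose saturation, and the resulting GDP also binds. Unchanged spectra before and after would argue against an important change in the sample.

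Then we ask how well the fits determine the populations. In fast exchange, population and shift difference trade off against each other, although the rate remains measurable. At a typical field, a fluorine shift difference of 1 ppm is roughly 3,000 radians per second, so plausible differences put us in slow to intermediate exchange, where they can be separated. We should check the fitted shifts, adding a second field if they are only a few tenths of a ppm.

Taking the fits as given, we multiply the exchange rate by each population. Without donor, the minor state forms at 50 per second and returns at 950. With donor, it forms at 300 and returns at 1,700. Its free energy above the major state falls from about 7.3 to 4.3 kJ/mol.

She can conclude that the donor-bound enzyme undergoes faster submillisecond conformational exchange at the probe, entering a minor state about six times as readily and occupying it three times as much. This does not establish global flexibility, a catalytic role, or that the minor state is structurally identical in both conditions. Her saturation transfer data will address any slower exchange separately.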